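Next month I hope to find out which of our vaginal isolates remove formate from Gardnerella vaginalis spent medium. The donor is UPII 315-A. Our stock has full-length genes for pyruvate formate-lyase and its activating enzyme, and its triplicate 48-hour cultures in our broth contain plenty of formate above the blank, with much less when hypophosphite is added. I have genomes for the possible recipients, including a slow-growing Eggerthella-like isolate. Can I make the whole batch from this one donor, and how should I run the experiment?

Yes, go ahead with that donor. A single strain misleads when it is chosen for its standing and lacks the function under study. That happens with the type strain, ATCC 14018, in which pyruvate formate-lyase is interrupted by a stop codon and formate secretion is undetectable, leaving a consumer none to take up. Evidence that the pathway works in the actual strain must come first, and you already have it. Your UPII 315-A secretes formate as other Gardnerella do, so no further donor screening is needed.

1. Search the recipient genomes for a consuming enzyme, such as formate dehydrogenase. Include the isolates that encode one, since many vaginal bacteria do not use formate. Your Eggerthella-like isolate is a good candidate.
2. Grow the donor anaerobically for about 48 hours in the same broth as before, with uninoculated broth alongside.
3. Pellet the cells and pass the supernatant through a 0.22 micrometer filter. Plate a sample to confirm sterility, and record the starting formate and pH.
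4. Let the filtrate equilibrate in the anaerobic chamber. Inoculate three portions with washed cells of each recipient, and add the same volume of sterile wash buffer to three mock portions.
5. Incubate all the tubes together, allowing about five days for slow growers.
6. Measure formate and pH again. Calculate net consumption as formate in the mock portions minus formate in the inoculated portions. Check that recipients showing no uptake remained viable.
7. Test for a growth benefit separately. Grow each consumer with and without 20 mM formate at matched pH, and compare viable counts.

Report the concentrations as those of UPII 315-A in your broth, since a species-wide yield would require more strains. Avoid carrying them over to the host, because formate is rarely detectable in vaginal lavage.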